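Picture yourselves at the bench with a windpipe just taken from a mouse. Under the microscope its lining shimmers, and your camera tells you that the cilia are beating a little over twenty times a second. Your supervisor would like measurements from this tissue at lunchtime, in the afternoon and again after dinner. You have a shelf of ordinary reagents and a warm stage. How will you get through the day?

Most of you would reach for Dulbecco's phosphate-buffered saline, because it looks suitably physiological. Your cilia would slow down in it. Plain saline is worse, and they would stop altogether by the afternoon.

What works is sodium chloride at 150 millimolar, potassium chloride at 4.15 and glucose at 10. Dissect in that, leave the tissue in it at 37.5 degrees, and you have twelve hours of beating. You add no calcium, magnesium or buffer unless your question depends on them. Potassium gets you through the first two hours, and glucose gets you through the rest.

Now, will the evening number match the morning one? No, it will be around a third higher. We don't know why, and serum-rich medium produces a rise too. So before you credit a drug, look at untreated tissue from that same mouse at that same moment.

Please treat this as a thinly tested recipe for fresh mouse trachea only. Rehearse the whole day, check pH and viability, and watch whether beads actually travel, because a handful of surviving cells can give you a perfectly respectable frequency.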